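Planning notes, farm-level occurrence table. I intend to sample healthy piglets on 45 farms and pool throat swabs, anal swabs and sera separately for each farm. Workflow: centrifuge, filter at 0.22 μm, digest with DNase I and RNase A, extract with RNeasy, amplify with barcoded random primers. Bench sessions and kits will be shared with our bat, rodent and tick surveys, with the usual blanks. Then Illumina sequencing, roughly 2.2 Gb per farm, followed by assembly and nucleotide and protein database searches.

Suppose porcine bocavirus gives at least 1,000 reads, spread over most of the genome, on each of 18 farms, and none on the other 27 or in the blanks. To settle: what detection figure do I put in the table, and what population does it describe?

The shared benches and kits stand out, because random amplification will copy stray bat, rodent or tick material too. To change this count, though, those samples would have to supply most of a porcine bocavirus genome to 18 pig sample sets while leaving no reads in the other 27 or any blank. That is very unlikely. Pigs are this virus's usual host, broad genome coverage distinguishes it from related wildlife bocaviruses, and carryover would tend to leave a scatter of low counts. I will accept all 18 as positive.

Table entry: porcine bocavirus detected on 18 of 45 farms, 40% (95% confidence interval roughly 27–55%).

The unit is the farm, counted once if any of its pools is positive. The figure describes the sampled farms on which this sequencing workflow detected the virus in pooled material from healthy piglets, and extends to other farms as far as these 45 are representative. Pooling gives no percentage of infected piglets, so the column heading will be "Farm-level detection in healthy piglets".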